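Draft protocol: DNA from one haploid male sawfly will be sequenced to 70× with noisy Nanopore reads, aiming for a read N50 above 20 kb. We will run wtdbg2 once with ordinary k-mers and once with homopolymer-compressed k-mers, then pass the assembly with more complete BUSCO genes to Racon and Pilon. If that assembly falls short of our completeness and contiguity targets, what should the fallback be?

Comments: Heterozygosity is the usual suspect in a fragmented insect assembly, but a single haploid male rules it out.

I would look instead at the step where one output wins and the other is dropped whole. Two ways of piecing together the same evidence need not stumble at the same spots, so the poorer overall can be the better locally. Your seed types probably pick up different overlaps between reads, and gaps that you would blame on the library may already be closed in the unused run.

With aphid reads, the two runs can differ in both gene content and breakpoints, enough for a merge to exceed either. That is thin support for a sawfly, so make the fallback begin with a test:

1. Run BUSCO identically on both drafts, and list the genes complete only in the weaker one.
2. Align the drafts and look for contigs that span the other's breaks. If the weaker adds neither genes nor joins, skip merging and try Flye.
3. Otherwise, run quickmerge with the more complete draft as query, starting at `-ml 10000` with `-l` near the other's N50.
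4. Compare the merge with both inputs at the same polishing stage. Require better completeness as well as contiguity, since false joins also raise N50.
5. If size and duplication remain reasonable, send the merge to Racon and Pilon.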